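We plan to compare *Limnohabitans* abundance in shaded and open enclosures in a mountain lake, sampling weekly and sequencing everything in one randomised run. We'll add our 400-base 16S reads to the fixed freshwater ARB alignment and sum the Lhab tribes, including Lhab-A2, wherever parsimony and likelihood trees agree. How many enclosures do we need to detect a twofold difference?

Batch effects are the usual worry, but your single randomised run deals with those. I'm more concerned that your two confirming analyses start from one prepared input. Any flaw in that input reaches both, so they can agree and both be wrong.

Mouse geneticists meet this when an engineered chromosome accidentally keeps a normal gene copy beside the mutant one. Blots and sequencing both miss it, because the animal's other chromosome supplies normal sequence anyway.

Your common input is the alignment. These genera differ at so few bases that small alignment errors can move a branch in both trees. Lhab-A2 in particular appears to mix true *Limnohabitans* with *Polaromonas* relatives, and mountain lakes can hold both. You could overcount, and credit one genus with another's response to shade, however many enclosures you built.

Settle identity in a pilot first. Export references for each tribe and add near-full-length sequences from cultured members of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Remove the gaps and realign references and reads together with MAFFT. Build likelihood and Bayesian trees, repeat with everything trimmed to your region, and count only reads that stay with *Limnohabitans* at both lengths. Then calculate the number of enclosures from the variance of those counts.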